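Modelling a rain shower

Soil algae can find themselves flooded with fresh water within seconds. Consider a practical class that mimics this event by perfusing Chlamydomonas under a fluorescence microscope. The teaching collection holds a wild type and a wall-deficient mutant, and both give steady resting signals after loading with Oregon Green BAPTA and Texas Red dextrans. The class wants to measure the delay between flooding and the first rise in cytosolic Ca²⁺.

The walled wild type is the right choice. Although an unconfined cell might seem more osmosensitive, wall-deficient cells may never spike on dilution, while at least half of walled cells typically do. With salt, the ranking can reverse. This difference is unexplained and thinly documented, so confirm it with both strains.

Flood rapidly with deionized water containing 50 µM CaCl₂, as mild dilution is ineffective. Recording 3-5 frames per second, time the first green/red rise exceeding baseline by 3% for two consecutive frames. Demanding 10% would overlook most events.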